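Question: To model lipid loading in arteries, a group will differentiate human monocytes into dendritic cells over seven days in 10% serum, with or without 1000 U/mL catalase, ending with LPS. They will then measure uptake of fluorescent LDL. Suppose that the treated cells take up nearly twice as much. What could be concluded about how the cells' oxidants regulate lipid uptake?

Model answer: The oxidant state of the cells is being assumed from a lengthy treatment of their medium. Cells are active sources, and sustained removal of what they release may change how fast they make it.

Since catalase acts outside, the result shows only that the treatment increases uptake. The tempting conclusion, that intracellular oxidants restrain lipid loading, could have the wrong sign.

Indeed, catalase present throughout this differentiation can increase the intracellular oxidant signal while decreasing medium peroxide, probably by prompting extra production. The group should measure both, using CellROX for cells and Amplex UltraRed with peroxidase for supernatants. They should also repeat both arms with vehicle or about 20 nM MitoQ, confirming that this mitochondrial antioxidant dims the cells and spares viability. A further increase in uptake would favour oxidant loss. A return towards control values, the likelier outcome, would implicate oxidant gain.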